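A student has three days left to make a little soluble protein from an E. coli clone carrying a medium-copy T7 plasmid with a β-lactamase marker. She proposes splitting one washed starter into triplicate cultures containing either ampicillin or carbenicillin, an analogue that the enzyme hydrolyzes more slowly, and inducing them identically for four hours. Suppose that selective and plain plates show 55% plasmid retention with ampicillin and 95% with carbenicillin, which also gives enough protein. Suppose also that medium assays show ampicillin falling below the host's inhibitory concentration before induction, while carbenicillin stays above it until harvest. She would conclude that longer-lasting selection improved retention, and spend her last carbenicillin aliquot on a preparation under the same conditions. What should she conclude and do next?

Her explanation is the expected one, since β-lactamase destroys the drug in the shared medium and lets plasmid-free cells grow once too little remains. Still, it is her last aliquot, so let's see whether anything else fits.

Could the carbenicillin cultures have started with more plasmid-bearing cells, or less carried-over enzyme? Both arms came from one washed starter, so neither is plausible. Unequal induction could change the burden of carrying a T7 plasmid, but induction was identical. Counting error is also a poor explanation for a forty-point gap across triplicates.

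The plates deserve a closer look, because strongly induced T7 cells can fail to form colonies even while carrying the plasmid. That could exaggerate the plasmid-free share among survivors, so 55% need not describe every cell in the flask. However, both arms were plated the same way, and her practical decision rests on protein she actually obtained. Likewise, carbenicillin probably suppresses cells that lose the plasmid without making inheritance any more faithful, but that is just what improved retention through selection means.

Might she merely be assuming that carbenicillin lasted longer? It too can be exhausted in a dense culture, but she measured it. It stayed above the inhibitory concentration until harvest, while ampicillin fell below it before induction, just ahead of the period when plasmid-free cells gain their greatest advantage. The proposed cause was present at the right time.

Finally, better retention would be useless if the product were insoluble or the preparation behaved differently from the pilot. Yet the carbenicillin condition already gives enough of the protein she needs, and she is proposing no longer induction or other change. Another test of the mechanism would use up time without altering her choice.

None of these alternatives holds up, and I am confident in her reading. She should conclude that longer-lasting selection improved plasmid retention under these conditions, and use the last aliquot to run the preparation now, exactly as she proposed.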